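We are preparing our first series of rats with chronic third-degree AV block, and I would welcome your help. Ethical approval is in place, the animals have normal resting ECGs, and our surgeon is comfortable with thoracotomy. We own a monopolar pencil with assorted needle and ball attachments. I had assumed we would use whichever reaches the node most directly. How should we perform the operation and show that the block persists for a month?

A tracing of chronic block arises when heat injures the node, scar replaces it and the ventricles carry on at their own escape rate. Enough heat can be delivered from outside the muscle. Driving a needle in adds a serious hazard: coagulated tissue sticks to the shaft and rips during withdrawal, often causing death within the hour. A broad ball is also dangerous, because a 2 mm end will touch the aorta and cause fatal hemorrhage in most rats.

Your most important job is therefore making the electrode. Take about 3 cm of straight 0.8 mm wire, work one end into a polished dome, and fasten the other to the pencil using insulating tape.

Under your approved anesthetic and pain protocol, open the right third intercostal space. Hold back the right auricle with a pointed cotton swab, which avoids the slipping and bleeding associated with forceps or stitches. You will see a fat pad between the auricle and aortic root. Let the dome sit on the myocardium between that fat and the aorta, leaving the surface unbroken and a gap beside the vessel.

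In coagulation mode, give either 25 W for 3 seconds or 20 W for 5 seconds. Test these on your own unit, using longer times with lower power. Success appears as P waves independent of slow, even ventricular beats. If conduction persists one minute later, make one more application. Stay with the animal for the first two hours, when losses and recovered conduction cluster. Should any bleed, review the tip's diameter, finish and distance from the aorta first.

Follow up with five minutes of ECG after one, two and four weeks. Expect ejection fraction to fall, and use trichrome to look for nodal scar against shams given no current.

Short recordings cannot rule out occasional conduction, durability past four weeks is untested, and 0.8 mm may not suit every body size. Laboratories also disagree in their results, so begin with a small batch and score lasting block against every animal operated on.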